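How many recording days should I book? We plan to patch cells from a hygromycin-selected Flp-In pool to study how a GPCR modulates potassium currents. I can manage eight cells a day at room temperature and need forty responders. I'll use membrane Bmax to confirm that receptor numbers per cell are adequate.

Your schedule uses an average to vouch for individuals that were selected for something else. When some members of a population contribute nothing, the others can still supply a respectable mean. Here selection guarantees hygromycin resistance, while each recording needs receptor. If half the cells cannot respond, your five days become ten.

Depending on the receptor, a Flp-In pool can run from undetectable to very high expression despite its shared integration site. Neither the cause nor the frequency is known, so leave the distribution open for now. Draft schedules for a uniform pool and for mixtures with a quarter or half negative, which need at least five, seven and ten days if negatives don't respond. Those fractions are only planning scenarios. Before booking, stain chilled live cells for surface receptor, set the flow cytometry threshold with parental cells, and divide five days by the positive fraction for a working estimate.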